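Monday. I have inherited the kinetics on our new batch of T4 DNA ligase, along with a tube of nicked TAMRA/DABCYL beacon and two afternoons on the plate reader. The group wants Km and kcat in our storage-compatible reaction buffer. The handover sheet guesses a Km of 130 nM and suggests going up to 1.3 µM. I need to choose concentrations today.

Ten times Km could outrun the reporter. Beyond roughly 300 nM, beacon fluorescence may rise late, depressing my slopes and both fitted constants. I'll pack eight points into 10–225 nM and accept an extrapolated kcat. That limit is poorly established, so I'll also look for lags at 300, 600 and 1,200 nM. If rates dip there, I'll run early-stopped reactions with labelled, quencher-free DNA on a urea gel and compare fraction ligated × concentration. Unless that dips too, I'll fit plain Michaelis–Menten below the lagging wells, with no Ki.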